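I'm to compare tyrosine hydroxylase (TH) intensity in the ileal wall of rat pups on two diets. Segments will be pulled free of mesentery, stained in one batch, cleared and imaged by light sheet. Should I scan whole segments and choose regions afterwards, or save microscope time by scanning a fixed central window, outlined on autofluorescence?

Variation between staining runs is the obvious worry, but there is only one run. I'm less easy about tugging and soaking a layered object, then assuming it still has all its layers. Whatever is loosely held can shift under that treatment. Microbiologists who pour agar over a spot of antimicrobial sometimes find inhibition far away, probably because the pour carried material off.

My loose material would be the outer muscle. In newborn mice it can peel almost invisibly, taking the richly innervated myenteric plexus along. I suspect rats are similar, in which case the more damaged group would seem to have fewer nerves.

So I'll scan whole segments. Blind to diet, I'll build 3D surfaces from autofluorescence and TH and rotate them, looking for steps where muscle ends. I'll measure only wall with complete myenteric and submucosal plexuses, leaving out mucosa and lumen. An autofluorescence outline can also retain bright axon bundles arriving from the mesentery, which inflate the mean. I'll turn TH on, follow them in from outside the wall, and cut them from the mask.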